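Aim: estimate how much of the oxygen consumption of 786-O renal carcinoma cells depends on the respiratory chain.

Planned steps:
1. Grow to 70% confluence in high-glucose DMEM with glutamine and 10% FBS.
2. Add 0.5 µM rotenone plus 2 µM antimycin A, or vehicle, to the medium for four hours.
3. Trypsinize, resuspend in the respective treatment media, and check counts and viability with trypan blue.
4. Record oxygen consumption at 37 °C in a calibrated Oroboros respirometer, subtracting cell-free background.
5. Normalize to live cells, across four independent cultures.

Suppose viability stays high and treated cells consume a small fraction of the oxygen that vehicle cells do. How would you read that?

Within minutes of meeting rotenone and antimycin A, our cells lose electron flow through complexes I and III and must rely on glycolysis. Could four hours of that leave them consuming little oxygen simply because they are dying? These cells lack functional VHL, are already strongly glycolytic and have abundant glucose, so they should cope. Trypan blue reports only membrane integrity, but high viability and normalization to live cells make death a poor explanation for a large drop.

Next they are rinsed, trypsinized and resuspended. This is where a block might wear off, but both inhibitors bind tightly and the cells return to their treatment media. Any recovery would also shrink the difference we see. Detachment may shift respiration somewhat, so our number describes freshly suspended cells, but both groups make the same journey and keep their fuels.

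In the chamber, the electrode consumes a little oxygen and some diffuses in, which the background correction addresses. Both inhibitors can cling to chambers and stoppers, but carryover would suppress the vehicle cells and again narrow the gap. It would not create the large difference described.

We should also ask whether the remaining consumption matches what other oxidases use in untreated cells. Four hours of altered redox balance could move it somewhat, which limits the precision of the estimate. To overturn the reading, however, those enzymes would have to dominate normal oxygen use and then nearly stop after treatment, which is far less plausible than direct inhibition of the chain. Nor does a glycolytic phenotype conflict with the result, since a cell can use modest amounts of oxygen and still use most of it in mitochondria.

I would go ahead as planned and conclude, with good confidence, that most oxygen consumption in these cells depends on the respiratory chain under these conditions. That share is approximately one minus the ratio of treated to vehicle rates, with little risk that handling or toxicity explains it.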